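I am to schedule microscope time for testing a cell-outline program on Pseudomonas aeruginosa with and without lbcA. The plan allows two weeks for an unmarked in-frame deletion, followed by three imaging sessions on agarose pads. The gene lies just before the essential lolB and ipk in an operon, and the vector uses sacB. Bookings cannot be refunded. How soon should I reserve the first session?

Every date depends on an edit removing one function and leaving the rest alone. When a part serves two purposes, both can go, and the intended one gets blamed. I remember a bacterial kinase in which swapping tyrosines for phenylalanine, supposedly just to block phosphorylation, probably also separates subunits. Polysaccharide output falls, and phosphorylation wrongly seems necessary.

My doubly employed part could be lbcA's DNA, encoding a protein while helping to express lolB and ipk. If so, the fortnight would produce only wild type. I would lose the bookings and might decide that no lbcA mutant can live.

I cannot count on an in-frame design being safe, then. What little evidence exists says that it is unrecoverable here, while replacement with aacC1 works only in the operon's orientation, possibly through transcription from the cassette. I will start with that allele, giving it its own promoter and no terminator, and sparing lolB's ribosome-binding site and start codon. I will counterselect with gentamicin and schedule no excision step. Once PCR confirms loss of the vector and every intact lbcA copy, I can book, leaving a week to check downstream transcripts.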